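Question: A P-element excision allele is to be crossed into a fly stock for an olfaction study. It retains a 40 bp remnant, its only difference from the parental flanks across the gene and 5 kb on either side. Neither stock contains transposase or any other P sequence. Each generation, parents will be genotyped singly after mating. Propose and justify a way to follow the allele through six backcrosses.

Model answer: Destructive sampling might seem to cost us the breeders, but they will already have mated. A short PCR at the site is the natural assay, although it ignores the surrounding DNA. That matters for a newly made excision, which can carry an indel of a few bases 1–2 kb away, probably from break repair. A new line therefore needs its whole gene and flanks sequenced against the parent before being called precise.

Here the original repair has already been examined over that range. Further damage of this kind would require another excision, and without transposase none will occur.

Use ordinary genotyping, with primers giving about 200 bp from wild type and 240 bp from the allele. Run the products on 2% agarose beside both starting stocks and a no-template control, and keep the progeny of parents showing both bands.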